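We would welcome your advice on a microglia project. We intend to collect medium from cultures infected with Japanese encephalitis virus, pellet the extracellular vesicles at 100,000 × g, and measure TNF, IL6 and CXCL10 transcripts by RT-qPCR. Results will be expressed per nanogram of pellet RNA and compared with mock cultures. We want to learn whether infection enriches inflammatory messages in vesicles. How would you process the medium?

Most people would heat the medium, see no plaques and regard the pellet as clean. A plaque assay does not measure RNA, though. Virions can sediment with your vesicles, and any viral RNA would count towards the nanograms you divide by.

For a West Nile strain in A549 medium, heating alone leaves viral RNA in precipitated vesicles, while heating with RNase A makes it undetectable by endpoint RT-PCR. Host mRNA is still recovered, although the size of any loss is unknown. Your virus, cells and pelleting method all differ, so begin with a pilot.

1. Clarify one infected harvest for 1 hour at 5,000 × g and 4°C.
2. Divide it equally and bring both halves to 1 U/mL RNase A. The enzyme must go in before heating.
3. Incubate one half at 56°C and the other at 37°C for 30 minutes. The cooler half remains infectious, and both stay in containment.
4. Spin both for 15 minutes at 3,000 × g and 4°C, then ultracentrifuge the supernatants identically.
5. Add the same amount of spike-in RNA to each pellet at lysis, and extract.
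6. Run RT-qPCR for viral RNA and two or three host vesicle RNAs, ideally your own targets if they are readily detected. Normalise to the spike-in.

The pilot passes if viral RNA appears only in the 37°C half and the host RNAs are comparable between halves. Look at each transcript separately, because uneven losses would alter the inflammatory profile you hope to describe. Infected and mock samples cannot substitute for this test, since both could lose the same material.

If viral RNA persists after heating, or host RNA drops heavily or unevenly, a density gradient or antibody capture is worth trying next. If the pilot passes, treat all infected and mock media this way, verify inactivation by plaque assay before easing containment, and analyse only the pellets in which viral RNA is undetectable.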